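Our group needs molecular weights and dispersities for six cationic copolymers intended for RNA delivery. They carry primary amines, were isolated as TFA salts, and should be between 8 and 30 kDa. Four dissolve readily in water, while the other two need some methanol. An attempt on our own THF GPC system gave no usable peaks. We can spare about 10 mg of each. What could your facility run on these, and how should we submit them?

The best fit is aqueous size exclusion chromatography in an acidic, salty eluent, with multi-angle light scattering (MALS) and refractive index detection. This gives Mn, Mw and dispersity without relying on calibration standards. Your THF run most likely failed because amine salts dissolve poorly in THF and stick to the packing.

I would start with columns designed for cationic polymers and about 0.3 M acetate buffer near pH 4.5, adding 20% methanol if the column permits so that all six can run under the same conditions. If the two less soluble polymers aggregate or give poor recovery, the fallback is HFIP with a trifluoroacetate salt, or DMF with LiBr if they dissolve in it. Please confirm column and detector availability when booking.

To submit them:

1. Send 5 mg of each as a freeze-dried solid in a labelled vial, with the exact mass recorded. That covers duplicate injections at 2 to 3 mg/mL and leaves you half for a second method.
2. Leave them as TFA salts, since the free amines may be less soluble and less stable.
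3. Include the compositions, expected molecular weights, any dyes or coloured end groups, and how much methanol the two difficult samples need.
4. Test about 0.5 mg of those two in 200 µL of the proposed eluent first, because salt can precipitate a marginally soluble polymer.

MALS needs a refractive index increment (dn/dc) for each composition. Measuring it directly could consume most of your material, so I would estimate it from the injected mass. This assumes dry samples and complete recovery. If scattering is too weak near 8 kDa, calibration against poly(2-vinylpyridine) standards in acidic eluent gives useful relative values.

Where end groups are visible, proton NMR provides an independent Mn, and you can recover the sample. When comparing results with your targets, check whether both include the counterion, as TFA adds 114 Da per amine.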